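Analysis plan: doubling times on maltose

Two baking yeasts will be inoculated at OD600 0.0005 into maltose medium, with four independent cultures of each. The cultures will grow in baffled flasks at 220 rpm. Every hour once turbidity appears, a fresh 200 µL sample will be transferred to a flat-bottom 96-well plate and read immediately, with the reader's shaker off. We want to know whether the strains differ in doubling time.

An inoculum this thin causes trouble when yeast grow undisturbed in the well being measured. There, scattered founders become microcolonies, and their positions relative to the beam make replicate curves diverge. Here, growth takes place in shaken flasks, and the plate only briefly holds a fresh suspension. No colonies develop on its floor, so we will keep the planned inoculum and use the ordinary exponential analysis.

We will subtract the medium blank from each reading. Samples above the reader's linear range will be diluted, reread and corrected for dilution, while points indistinguishable from the blank will be omitted. For each flask, we will fit ln(OD) = a + µt over the straight portion of the semilog plot and calculate the doubling time as ln(2)/µ.

The flask is the unit of replication, giving four estimates per strain. We will compare them with Welch's t-test and report the difference in mean doubling time with its 95% confidence interval. Spread among flasks will be treated as ordinary culture and measurement variation.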